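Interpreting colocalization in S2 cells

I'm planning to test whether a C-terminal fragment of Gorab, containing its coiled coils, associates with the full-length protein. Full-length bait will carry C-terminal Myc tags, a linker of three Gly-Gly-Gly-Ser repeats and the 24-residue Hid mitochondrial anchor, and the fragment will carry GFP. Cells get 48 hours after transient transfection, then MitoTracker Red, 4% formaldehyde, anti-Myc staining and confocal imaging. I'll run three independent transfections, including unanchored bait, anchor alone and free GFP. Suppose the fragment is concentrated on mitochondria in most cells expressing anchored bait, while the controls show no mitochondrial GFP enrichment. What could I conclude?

You could conclude that the C-terminal fragment associates with full-length Gorab in S2 cells, and that this region is sufficient for the association. That fits self-association through the coiled coils, although recruitment alone does not establish direct contact or the number of subunits.

The fragment goes to mitochondria only when Gorab is placed there. The anchor-alone control excludes attraction to the Hid sequence or to mitochondria themselves, free GFP excludes capture through the fluorescent tag, and unanchored bait shows that the fragment's new location depends on where the bait is sent. Seeing this in most expressing cells over three transfections makes it convincing.

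Tethering Gorab by its C terminus could in principle obstruct its normal complexes. However, that would cause a missed interaction, and so would matter if you had seen no recruitment. Your positive result shows that the anchored bait, on its flexible linker, is accessible enough to bind this partner. Report the fraction of co-expressing cells with mitochondrial GFP in each transfection, alongside the controls.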